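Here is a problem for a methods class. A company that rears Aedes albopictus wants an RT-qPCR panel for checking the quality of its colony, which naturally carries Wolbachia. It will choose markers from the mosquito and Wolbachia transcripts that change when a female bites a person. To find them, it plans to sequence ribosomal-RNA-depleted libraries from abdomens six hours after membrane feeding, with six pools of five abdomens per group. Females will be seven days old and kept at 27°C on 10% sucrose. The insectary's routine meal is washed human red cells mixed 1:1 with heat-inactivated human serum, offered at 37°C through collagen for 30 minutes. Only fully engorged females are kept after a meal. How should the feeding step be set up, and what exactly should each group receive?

What must the meal reproduce? The markers are supposed to respond to biting a person, whereas the routine meal only has to keep a colony laying eggs. Washed cells in heated serum supply protein, iron and abdominal stretch, but they lack active complement and most platelets, leukocytes and fibrinogen.

Could those omissions matter at six hours? The major digestive and yolk protein responses should occur with either meal. However, ingested complement can remain active in the gut early after feeding, and other blood components can influence epithelial and immune signaling. An open search for markers could therefore pick responses peculiar to the processed meal or miss responses to real blood. Wolbachia is intracellular, so any effect on it would probably be indirect. These are risks rather than established differences, but keeping only engorged females cannot remove them, since that controls quantity and not composition.

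Would any whole blood do? Storage degrades the components I want to preserve, citrate and EDTA bind the cations that complement needs, and heparin can interfere with both complement and RT-qPCR. Hirudin inhibits thrombin while largely sparing complement, so I prefer it.

Should the control receive saline or serum? That would subtract stretch or nutrition, both of which belong to the response being sought. Females that refused blood would also be poor controls because they are self-selected.

What would I set up, then? I would randomize seven-day-old females from the same cohort into two groups and withdraw sucrose from both for the same period. The fed group would receive freshly drawn, unheated, hirudin-treated whole human blood from screened, unmedicated donors, offered at 37°C through collagen for 30 minutes, with only fully engorged females kept. Controls would receive no meal, but would encounter a warm, empty feeder and undergo identical sorting. Both groups would return to 10% sucrose at 27°C, and I would collect six pools of five abdomens from each six hours later.

I am confident this will give a strong mosquito response, and less sure of finding robust Wolbachia markers. My one precaution is to use a different donor for each fed pool, each with a parallel control, so the panel does not reflect one person's blood.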